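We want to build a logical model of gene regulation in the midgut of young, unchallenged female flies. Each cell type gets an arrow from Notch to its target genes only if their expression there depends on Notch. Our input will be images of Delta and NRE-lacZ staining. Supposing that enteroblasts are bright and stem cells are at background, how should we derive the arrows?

Base the stem cell arrow on E(spl)mβ-lacZ staining with and without Notch RNAi. The need for that comparison follows from how the images arise.

A cell looks positive only when its reporter makes enough product to stand above background. NRE-lacZ does so in enteroblasts but not in stem cells, although stem cells express Notch-dependent E(spl) genes. A blank therefore cannot delete an arrow.

E(spl)mβ-lacZ gives strong enteroblast staining and faint stem cell staining. In a stem cell identified by Delta, we can write:

Observed signal = background + spillover + reporter product.

Reporter-free guts at identical settings establish the first term. Choosing cells without bright neighbours excludes the second. Loss of the remainder after Notch RNAi ties it to Notch, with the caveat that knockdown cells form tumours and differ in state and neighbours. A remainder that survives effective knockdown supports no arrow.

The product could come from steady weak signalling or from earlier pulses, so its brightness supplies no current rate. If knockdown removes it, draw the stem cell arrow alongside the enteroblast one, without a numerical weight.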